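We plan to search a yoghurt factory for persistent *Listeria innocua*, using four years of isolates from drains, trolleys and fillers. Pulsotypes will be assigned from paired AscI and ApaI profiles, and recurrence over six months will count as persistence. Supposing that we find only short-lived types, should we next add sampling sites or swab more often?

**Best answer:** First see who was eligible. Your definition admits only candidates with two particular properties, and if one kind of real case always lacks one, more sampling just produces more rejects. Drug-pocket searches suffer similarly: a score cutoff taken from soluble proteins rejects many true receptor pockets, probably in part because other sites draw the simulated probes away.

Your cutoff is the paired profile, and it could make permanent contamination look transient. Entire *L. innocua* clones, including long-term residents, can be untypeable with ApaI despite clear AscI patterns.

Recluster all isolates on AscI alone and look for recurrence again. Retry missing ApaI digests once, with fresh plugs and an ApaI-cutting control. Where only the isolate's ApaI digest fails, enter "ApaI non-typeable" in its pulsotype and include it in the persistence count.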